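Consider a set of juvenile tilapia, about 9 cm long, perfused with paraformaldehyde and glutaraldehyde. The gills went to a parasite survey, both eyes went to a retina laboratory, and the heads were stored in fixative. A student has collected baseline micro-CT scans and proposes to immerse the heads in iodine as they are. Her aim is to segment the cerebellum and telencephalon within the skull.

Fish heads usually need one dissection before staining. Lenses take up enough iodine to harden the X-ray beam and cast shadows over adjacent brain, so both are removed through small cuts at the corneal border, with the eye cups retained. Here the lenses left with the eyes, and the student's proposal is sound. She should proceed as follows.

1. Leave the skull unopened. Stain will pass in through the skin, mouth, nostrils and cut surfaces.
2. Place each head in 50 mL of aqueous 1% iodine and 2% potassium iodide (w/v). Stir at room temperature and replace the solution every day. Allow four days initially, and use a pilot head to settle the time for this species.
3. Scan that head at every replacement with unchanged settings, and scan air and water in the same way.
4. Convert each grey value g to Hounsfield units with HU = 1000 × (g − g_water)/(g_water − g_air), then register the images to the baseline.
5. Draw line profiles through the olfactory bulbs, telencephalon, cerebellum and medulla, keeping clear of ventricles.
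6. Record the steepness of the edges, the mean difference between brain and surrounding cavity, and the interquartile range inside the brain. Expect that range to climb as iodine enters and then to ease.
7. End staining when the slower of the two target regions has sharp borders, strong contrast and a range beyond its peak. A dip in the middle of a profile suggests incomplete staining, although myelination also affects its shape. The front of the brain may overstain before thicker or posterior parts are ready.
8. Report shrinkage for each region as 100 × (initial width − final width)/initial width. Unbuffered stain may take roughly a sixth off linear dimensions, but that estimate rests on few animals and needs checking in these heads.

The resulting scans are suitable for segmentation. They do not establish that differences in regional brightness arise from tissue composition alone.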